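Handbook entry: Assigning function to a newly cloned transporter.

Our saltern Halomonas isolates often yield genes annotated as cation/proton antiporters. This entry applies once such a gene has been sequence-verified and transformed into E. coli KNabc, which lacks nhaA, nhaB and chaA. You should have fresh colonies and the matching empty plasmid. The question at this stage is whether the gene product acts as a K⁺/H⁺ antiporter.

Test for growth at pH 8.0 without added KCl. The choice of medium matters most.

1. Leave out the customary 87 mM KCl. It helps KNabc tolerate alkali, so even negative controls grow at pH 8.0. Do not compensate by moving to pH 8.5, where cells carrying a real antiporter may also fail.

2. Combine 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, and titrate to a final pH of 8.0 with Tris base. This gives 100 mM buffer, with enough potassium from the nutrients for rescue. Use no NaCl, KOH or NaOH, which would add the cations you are limiting. Prepare a pH 7.0 version too.

3. Set up three controls. Empty vector shows what the host does unaided, a known K⁺/H⁺ antiporter shows that rescue is possible, and a Na⁺(Li⁺)-only antiporter reveals rescue due to contaminating sodium.

4. Grow starters in the pH 7.0 medium to an OD600 of 1.0, then inoculate both media at 1%. This equalises the inocula and avoids carrying over added KCl.

5. Incubate at 37 °C and read OD600 at 24 hours. Rescue can begin slowly, so an overnight reading may miss it.

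6. Check the controls before scoring. All strains must grow at pH 7.0. At pH 8.0, the positive must grow and both negatives must fail. Otherwise, test small increments between pH 7.5 and 8.5 and adopt the mildest that separates them, because trace cations vary by batch.

7. Retest negative candidates with 87 mM KCl alongside the controls. The procedure is established for very few proteins, and one with low affinity may need more potassium.

8. Confirm positives by acridine orange dequenching in everted vesicles with sodium-free KCl, because growth is indirect evidence. KCl tolerance at pH 7.0 can add support, but expect only a narrow useful range, around 0.9 M.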